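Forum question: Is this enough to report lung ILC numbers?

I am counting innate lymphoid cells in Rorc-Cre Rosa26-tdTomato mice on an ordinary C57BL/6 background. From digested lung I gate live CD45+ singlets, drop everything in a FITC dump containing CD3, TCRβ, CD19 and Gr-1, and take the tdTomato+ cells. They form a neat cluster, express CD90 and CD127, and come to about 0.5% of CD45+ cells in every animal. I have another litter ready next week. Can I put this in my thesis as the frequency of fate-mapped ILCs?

Best answer: Not until you have excluded CD5+ cells, because roughly 40 to 80% of a gate like yours can be T cells. αβ T cells also carry tdTomato, and they vastly outnumber ILCs. Some turn down CD3 and TCRβ together, so both antibodies miss them, especially in a shared dump. They can express CD90 and CD127 and cluster reproducibly too. CD5 gives them away because it stays high when the surface receptor is low.

Do this with your next litter.

1. Stain for CD3, TCRβ and CD5, with CD5 in its own channel if possible.
2. Gate live, single, CD45+, lineage-negative, CD3-negative, TCRβ-negative, tdTomato+ cells.
3. Plot CD5 within that gate. Place the boundary using a fluorescence-minus-one control and the T cells in the same sample, and keep the negative cells.
4. Record the CD5+ fraction, f, for every mouse and tissue. The corrected frequency is the apparent frequency × (1 − f). If your f were 0.6, your 0.5% would become 0.2%.
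5. Put the CD5 plot in the thesis.

The range I gave rests on little evidence and varies with tissue and panel, so you cannot use it to correct your old files. Describe those cells by their markers and say that they may include many T cells.

To verify the split, sort both CD5 fractions and run quantitative PCR for Trac and Trdc alongside αβ T cells, γδ T cells and a non-T-cell control. Abundant Trac in the discarded fraction supports αβ T cell identity, although it does not prove receptor rearrangement. The cells you keep should resemble ILCs from RAG-deficient reporter mice, whose gate should lack CD5+ cells.

Finally, tdTomato also marks cells that expressed RORγt only in the past. Stain for RORγt before calling any of them current ILC3s.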